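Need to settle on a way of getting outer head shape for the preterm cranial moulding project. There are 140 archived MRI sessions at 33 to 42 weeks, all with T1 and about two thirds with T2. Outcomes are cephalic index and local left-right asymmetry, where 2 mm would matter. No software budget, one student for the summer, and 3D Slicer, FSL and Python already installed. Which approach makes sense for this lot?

I'd script a simple threshold segmentation of the T1s in Python and use Slicer for review and landmarks. Skin against air is a strong edge, and using T1 throughout avoids a systematic difference between sessions with and without T2. FSL's betsurf is tuned for adults, and in newborns it can be close on average yet locally wrong by well over your 2 mm. Adding the T2 can make it worse across your age range, possibly because the scalp shows less clearly on T2. If you run it for comparison, give it the T1 alone.

Apply N4 bias correction with SimpleITK, threshold about halfway between air and scalp intensity (or automatically with Otsu's method), close gaps of 1 to 2 mm, fill holes and keep the largest component. Extract the surface with marching cubes in millimetre coordinates, with only light Taubin smoothing to avoid shrinkage. Have the student mark the nasion and both tragi to set the axes, and analyse only the vault above the ears. Cephalic index is then maximum width over maximum length, times 100. For asymmetry, mirror the surface and map the signed distances. Define the midline from the face and skull base, because fitting it to the vault hides some of the deformity.

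Spend the first fortnight on ten to fifteen sessions spanning the ages and protocols, since the best method may depend on your scans. Compare against careful manual outlines, looking at the 95th percentile and maximum distances because the mean hides local errors. Repeat the landmarking blind, and use the T2s as an independent check where their skin edge is clear. You want repeatability within about 1 mm to trust a 2 mm effect. Also check voxel sizes and coverage across the archive early, since brain scans often clip the scalp, and slices over about 2 mm may serve for cephalic index but are doubtful for local asymmetry.

Review every surface for motion, clipping and attached ear protectors or padding. Record head position and whether scanner distortion correction was on, as both cushion pressure and gradient distortion can mimic asymmetry. At fifteen minutes each, review is about a week's work.

If the student can't code, Threshold, Islands and Smoothing in Slicer's Segment Editor do the same job and still fit into a summer. If thresholding fails often, register five or so corrected heads of similar age to each difficult scan and take a majority vote.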